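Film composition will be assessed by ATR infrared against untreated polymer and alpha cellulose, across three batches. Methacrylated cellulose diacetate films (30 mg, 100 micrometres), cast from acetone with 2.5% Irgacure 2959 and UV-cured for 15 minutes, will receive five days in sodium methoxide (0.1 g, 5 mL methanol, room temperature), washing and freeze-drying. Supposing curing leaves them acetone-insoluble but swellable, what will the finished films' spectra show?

The spectra should look essentially like regenerated cellulose in all three batches. The strong acetate bands of the untreated polymer, near 1740 and 1220 cm⁻¹, will largely vanish, and the methyl band near 1370 cm⁻¹ will weaken. A broad hydroxyl band will grow around 3300–3400 cm⁻¹, alongside the backbone bands near 1020–1060 and 895 cm⁻¹. Band shapes will differ somewhat from alpha cellulose because the films lack its native crystal structure. A weak carbonyl near 1720–1730 cm⁻¹ may remain from hindered, polymerised methacrylate esters, depending on the degree of methacrylation.

Methoxide removes acetyl groups readily by transesterification. The bath supplies about 1.9 mmol against roughly 0.3 mmol of ester in a film, and it acts catalytically in a large excess of methanol, so reagent will not run short.

ATR samples only the outer micrometre or two, which would matter if an acetylated core could survive beneath a converted skin. Here the centre is just 50 micrometres from either face, and the network swells. Even assuming a slow diffusion coefficient of roughly 10⁻⁹ cm²/s, reagent would cover that distance in about seven hours, against the 120 hours allowed. The surface spectrum can therefore reasonably stand for the whole film, and loss of the acetate bands will be read as essentially complete deacetylation to cellulose.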